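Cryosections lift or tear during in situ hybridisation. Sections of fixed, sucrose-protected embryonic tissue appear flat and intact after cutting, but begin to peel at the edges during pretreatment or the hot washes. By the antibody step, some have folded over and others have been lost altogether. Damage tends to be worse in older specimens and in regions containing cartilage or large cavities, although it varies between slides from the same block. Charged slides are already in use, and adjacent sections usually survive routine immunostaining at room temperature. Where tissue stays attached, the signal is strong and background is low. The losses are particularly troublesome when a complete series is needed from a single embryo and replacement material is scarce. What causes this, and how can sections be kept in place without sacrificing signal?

The likeliest cause is incomplete bonding of sections to the glass, which protease and hot washes then expose. Cartilage adheres poorly and swells differently from its surroundings, while cavities leave little contact area. Thorough drying usually helps most. Cut at 12 to 14 µm, air dry for one to two hours, then bake at 50 to 60°C for 30 to 60 minutes. Use fresh charged slides, and let frozen slides reach room temperature in a sealed box to prevent condensation.

Overdigestion is the next suspect. Fix sections onto the slide in 4% paraformaldehyde for 10 minutes before pretreatment. Strong signal leaves room to reduce proteinase K to about 1 µg/ml for five minutes, followed by another fixation, or to omit it, since many probes work well on cryosections without digestion.

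Heat and handling can then detach weakened sections. Let coverslips float off in warm 5x SSC, move slides gently between prewarmed jars without shaking, and perform antibody incubations flat. If lifting persists, lower the hot steps from 65 or 70°C to about 60°C, checking that background remains low.

Damage confined to older specimens, especially with fine cracks visible after cutting, suggests poor infiltration. Leave these in 30% sucrose until they sink, then in equal parts sucrose and OCT for several hours or overnight before embedding.

To separate the causes, take adjacent sections from a spare older embryo and compare usual drying with baking, each with and without protease. Inspect after every step and develop for the same time, then choose the gentlest treatment that retains signal. If cartilage still lifts, try Superfrost Plus Gold or freshly silanised slides. The fallback is HCR, which hybridises at 37°C, or, for small embryos, whole-mount hybridisation followed by sectioning.

For irreplaceable specimens, collect consecutive sections in rotation across three or four slides, so that losing one slide leaves small gaps rather than removing an entire region.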